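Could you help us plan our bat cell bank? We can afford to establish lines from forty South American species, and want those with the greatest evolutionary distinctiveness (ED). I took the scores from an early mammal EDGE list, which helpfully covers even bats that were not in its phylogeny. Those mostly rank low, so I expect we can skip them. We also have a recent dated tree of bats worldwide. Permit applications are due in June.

Keep those bats in contention for now. Early mammal EDGE lists scored absent species by sharing out their relatives' ED, which can leave them a third to a half too low. Other rules, such as genus means, err upwards, while scores from the tree itself may be sound.

First, flag every imputed bat, however far below fortieth it sits.

Next, complete your worldwide tree using PASTIS and MrBayes with a pure-birth prior, holding the molecular topology fixed and confining missing bats to their genus or family. On each sampled tree, add up branch length divided by descendant species count along every root-to-tip path. Order the medians, restrict to South America afterwards, and tally how often each bat qualifies.

The bias is not consistent between labs, so plot old against new values, with imputed bats coloured separately, to see yours.

Should June come first, rank only tree-derived scores. Admit a flagged bat if it diverged from its nearest living relative longer ago than your cutoff ED, and leave those lacking evidence either way as unresolved.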